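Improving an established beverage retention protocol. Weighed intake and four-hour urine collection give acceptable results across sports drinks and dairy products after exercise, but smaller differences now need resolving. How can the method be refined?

I'd put the effort into reducing day-to-day variation within participants, since that usually far exceeds weighing error, and into counting stool losses, which can bias small differences. First run the same drink twice in six to eight people to estimate your noise, then tighten these:

1. Use a counterbalanced crossover with a familiarisation visit, at the same time of day, about a week apart. Control for menstrual or contraceptive phase where relevant.
2. Standardise starting hydration. Supply the previous day's food and fluid with fixed sodium, exclude alcohol and hard exercise, and give 500 ml of water two hours before arrival. Reschedule if urine osmolality exceeds about 700 mOsm/kg.
3. Match the deficit to within about 0.2% of body mass, aiming for 2%. Stop exercise slightly short, since sweating continues, and weigh nude and dry after a fixed cooldown.
4. Fix the dose and pace, typically 150% of mass lost in four equal portions over an hour, at one temperature. Calculate actual water intake, because milk is about 88 to 91% water and sports drinks about 94%.
5. Collect urine hourly with complete voiding, weigh it to 1 g, and keep posture and room temperature constant. Extend to five or six hours if the curves are still separating, as slow-emptying drinks may simply delay output.
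6. Weigh stools, record gut symptoms and later diarrhoea, and cross-check against body mass. Concentrated dairy drinks can be malabsorbed after exercise, even without known lactose intolerance. Unabsorbed fluid counts as retained, which can flatter them even in a crossover. The size of this bias is uncertain, so subtract stool water at both 75 and 90% of stool mass, and call the ranking unresolved if it flips.

Analyse cumulative urine plus stool water at one prespecified time, adjusting for intake and visit order. With a standard deviation of paired differences of 200 ml, you need about 16 people to detect 150 ml, or 34 for 100 ml, at 80% power. If recruitment is limiting, test each drink twice per person.

For screening formulations, the beverage hydration index protocol, using one litre in rested, hydrated people, removes exercise variability, though you should confirm the winners after exercise. Add plasma volume and osmolality if you need to know where the water goes, deuterium tracing for absorption speed, or half-hourly breath hydrogen to flag malabsorption.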